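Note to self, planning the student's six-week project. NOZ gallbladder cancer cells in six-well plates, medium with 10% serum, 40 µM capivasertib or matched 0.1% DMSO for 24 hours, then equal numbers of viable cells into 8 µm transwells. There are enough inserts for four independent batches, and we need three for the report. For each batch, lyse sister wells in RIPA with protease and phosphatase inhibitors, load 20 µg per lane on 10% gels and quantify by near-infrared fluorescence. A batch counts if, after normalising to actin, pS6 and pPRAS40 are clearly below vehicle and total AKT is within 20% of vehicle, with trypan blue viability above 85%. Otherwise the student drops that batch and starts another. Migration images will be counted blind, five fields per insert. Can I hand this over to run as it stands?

We should first ask whether 40 µM can give a usable batch. Too little capivasertib would leave the pathway running, while too much would stop migration by making cells sick. This dose is well above what usually inhibits AKT, even in serum, so pPRAS40 and probably pS6 should fall. It limits claims about selectivity, but the viability threshold and equal viable seeding deal reasonably with gross killing. Matched DMSO and blind counting are fine, and although PRAS40 runs close to actin, two fluorescence channels can separate them.

Then we come to the total AKT window. A very wide one would exclude nothing, while a very narrow one would reject good experiments, and 20% is close to ordinary blot variation. It also assumes that the drug leaves total AKT alone. Capivasertib occupies the ATP site and holds AKT in a hyperphosphorylated state, and 24 hours of strong inhibition allows feedback and altered protein synthesis or turnover to change its abundance. We do not know whether that happens in NOZ cells, but if it does, properly treated batches could fail repeatedly, and we would keep only the atypical ones.

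Does the window protect us from anything in return? Actin already checks loading, trypan blue checks survival, and the two phosphoproteins show pathway inhibition. A batch passing those with total AKT at 70% of vehicle would still tell us how the drug affects migration. Meanwhile, the inserts are used before the blot is read, so just two rejections would leave us short of three batches.

I am confident that this rule risks more than it protects, even though I cannot say that total AKT will shift. We should hand the plan over once total AKT is changed to a measurement we report, with batches accepted on reduced pS6 and pPRAS40 and viability above 85%.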